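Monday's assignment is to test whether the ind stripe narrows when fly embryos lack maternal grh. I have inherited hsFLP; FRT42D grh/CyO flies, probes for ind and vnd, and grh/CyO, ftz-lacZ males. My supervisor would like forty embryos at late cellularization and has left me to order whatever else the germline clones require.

The stock to order is FRT42D ubi-GFP. The customary 2R ovoD chromosome will not give living females over grh, even with matching FRT sites. Its transgene probably sits in grh, though that is an inference from the lethality.

I will cross my virgins to the GFP males and give their larvae an hour or two at 37°C on two successive days. Straight-winged virgin daughters then go to the grh/CyO, ftz-lacZ males. Under the fluorescence scope I will keep only the dark embryos, since any germline retaining GFP puts it into every egg. Sorting must precede fixation, and mothers spared the heat shock should lay essentially no dark eggs.

Most eggs will be useless to me. My screening total is forty divided by the product of the dark fraction and the correctly staged fraction, both taken from a pilot. Combining probes will save material.

Half my selected embryos should carry ftz-lacZ, but it may scarcely express without maternal grh. If stripes are rare, I will report the range of ind patterns with zygotic genotype unknown.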